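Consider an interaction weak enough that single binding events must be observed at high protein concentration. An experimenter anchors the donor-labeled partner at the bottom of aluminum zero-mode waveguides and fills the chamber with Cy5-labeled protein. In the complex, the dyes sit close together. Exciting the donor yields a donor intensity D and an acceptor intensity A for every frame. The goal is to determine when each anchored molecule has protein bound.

**1. Why is it risky to call every frame with high E = A/(A + D) bound?**

Labeled protein also sticks to the waveguide, where it contributes a fluctuating acceptor signal S even under donor-only excitation. An empty molecule with donor intensity D0 then reads E = S/(S + D0). Because the metal quenches Cy5, real complexes may reach only 0.5–0.6, so an S of about 0.4 × D0 is enough to pass the midpoint. False events appear, real events merge, and occupancy comes out too high. A two-state hidden Markov model on E is misled in the same way.

**2. What distinguishes real binding, and how do you use it?**

Real binding takes energy from the donor, whereas sticking leaves the donor unchanged. Build that requirement into the score:

**M = A × (D − D0)²**

Sticking keeps the squared term near zero, while binding makes both factors large.

Begin by correcting background and bleed-through and inspecting for acceptor drift. Exclude periods when the donor sinks to background, below its bound level, because a dark donor plus stray acceptor light imitates binding. Find each molecule's D0 from the median of its upper donor plateau, and compute M frame by frame.

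Finally, draw one threshold per trace and label everything above it bound. A half-occupied frame works out to between one eighth and one quarter of the bound M level, so start there if that exceeds the noise. Never pool raw scores, since a well twice as bright gives eight times the M.

**3. How far can you trust the result?**

The evidence is limited to example traces from a single system, so test it yourself. Event edges should show opposing steps, and a nonbinding mutant with labeled protein at the working concentration should be essentially silent. For simple binding, concentration should change the association rate but not the bound lifetime. M needs a stable D0, can overlook low-FRET binding, and does not measure distance.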